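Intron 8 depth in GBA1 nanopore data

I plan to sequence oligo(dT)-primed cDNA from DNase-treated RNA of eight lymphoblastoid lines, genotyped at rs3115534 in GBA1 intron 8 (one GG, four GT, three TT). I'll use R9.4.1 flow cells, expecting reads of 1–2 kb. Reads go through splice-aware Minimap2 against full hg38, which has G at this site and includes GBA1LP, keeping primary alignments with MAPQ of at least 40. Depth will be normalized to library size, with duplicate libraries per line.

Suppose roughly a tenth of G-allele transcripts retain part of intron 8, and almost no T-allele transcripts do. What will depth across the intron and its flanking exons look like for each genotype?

Retaining transcripts must first survive in the cell. Nonsense-mediated decay could deplete them, but if the stated tenth describes the RNA present, that loss is already counted. They remain polyadenylated and can be primed, while DNase removes genomic DNA that could add intronic background.

Reverse transcription and sequencing then favour the 3′ end. Intron 8 lies roughly 1 kb from the poly(A) tail, so many 1–2 kb reads will reach it, although shorter ones will stop beforehand. This modestly lowers intronic depth relative to exon 9.

At alignment, reads could be lost to GBA1LP or the MAPQ filter. However, reads this long span multiple distinguishing positions, so most should map correctly. Losses would have to differ strongly between retaining and spliced reads to erase the pattern, and one reference mismatch is negligible beside ordinary nanopore error.

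The expected result is a low shelf over the retained segment, at roughly 10% of adjacent exon depth in GG, 5% in GT assuming equal allelic expression, and near zero in TT. The rest of the intron should stay near background. Flanking exons should be well covered and broadly similar across genotypes, with exon 9 somewhat deeper than exon 8.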